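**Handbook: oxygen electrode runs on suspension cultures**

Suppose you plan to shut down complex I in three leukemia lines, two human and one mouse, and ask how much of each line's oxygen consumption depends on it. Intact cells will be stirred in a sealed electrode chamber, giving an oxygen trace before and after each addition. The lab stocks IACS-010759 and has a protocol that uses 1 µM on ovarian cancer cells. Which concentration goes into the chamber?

The slope after inhibition reflects both the cells' biology and how completely the drug blocks complex I. Blocking doses vary: acutely, IACS-010759 takes roughly 1 µM in SKOV3 but 5 µM in B16-F10 melanoma. Those estimates rest on few replicates and need checking in leukemia cells.

1. **Titrate each line above and below 1 µM**, because a borrowed dose can leave respiration running. Match DMSO, at 0.1% or less.
2. **Record basal consumption, then add inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A.** FCCP exposes remaining capacity, and the last addition defines the non-mitochondrial floor.
3. **Pick the lowest dose that holds FCCP-stimulated respiration at that floor.** Basal respiration can vanish before blockade is complete.
4. **Grow parental cells and isogenic NDUFS3 knockouts with drug or vehicle** for 72 hours in high-glucose medium with pyruvate and uridine. Slowed knockouts reveal action elsewhere, although growth-neutral effects escape detection.
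5. **Confirm the site in permeabilized cells.** Pyruvate/malate-driven ATP synthesis should fall sharply while succinate-driven synthesis persists.

Use each line's own dose if its knockouts are spared. Otherwise, change the dose or drug.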